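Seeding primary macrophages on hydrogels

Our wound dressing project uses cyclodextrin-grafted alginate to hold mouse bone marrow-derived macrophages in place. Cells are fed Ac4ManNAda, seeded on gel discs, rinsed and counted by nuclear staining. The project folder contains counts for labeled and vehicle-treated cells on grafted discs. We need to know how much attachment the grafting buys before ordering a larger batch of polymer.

Those counts cannot settle the order, because labeling may itself make macrophages stickier. In RAW 264.7 cells, 400 µM for 48 hours raises CD11b and brings CD86 and F-actin near lipopolysaccharide (LPS) levels without cyclodextrin. The evidence is limited to that line, so check our cells as follows.

1. Measure labeling and growth together at 24 and 48 hours, since the tag may appear late. If the MTT signal drops, repeat with equal cell numbers and a death stain. Slower division can resemble toxicity.

2. Without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each free tag up to 800 µM). Include ManNAc at five times the labeling dose because it enters poorly, dose-matched Ac4ManNAc to cover acetylation, and LPS (100 ng/mL, 24 hours) as a benchmark. Test stocks for endotoxin, which could mimic the effect.

3. Stain for CD11b, CD80, CD86 and CD206, and divide each fluorescence value by the vehicle value. Responses to free tags but not sugars implicate adamantane. Record whether you permeabilized, because surface-only changes may differ in size.

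4. Measure phalloidin by flow cytometry and run a Griess assay before calling the cells M1. F-actin can rise without lasting pseudopodia, and activation can occur without nitric oxide.

5. Split one labeled batch among plain discs, grafted discs and grafted discs preblocked with amantadine. This step matters most because it holds cell state constant. Recognition equals attachment to grafted discs minus attachment to plain ones. Blocking is reversible, so it should remove much, but perhaps not all, of that gap.

6. Estimate activation as labeled minus unlabeled attachment to plain discs. Also pretreat unlabeled cells with increasing amantadine doses, since rising attachment would support a tag effect.

Base the polymer order on the difference from step 5.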